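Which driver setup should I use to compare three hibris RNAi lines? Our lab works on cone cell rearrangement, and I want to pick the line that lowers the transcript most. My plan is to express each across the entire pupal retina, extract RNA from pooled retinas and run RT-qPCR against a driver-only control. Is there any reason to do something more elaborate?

Accepted answer: Your setup is right. Uniform knockdown can mislead when you ask whether Hibris has a role in rearrangement, because depleting all four cone cells largely spares the exchange while depleting only those losing contact can block it. That question calls for mosaics scored by position.

You are measuring bulk transcript, though, and the unaffected cells in a mosaic would contribute normal RNA and dilute the knockdown. Keep the driver, temperature and pupal age identical, normalize to stable reference genes, and choose the line with the least hibris RNA remaining.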